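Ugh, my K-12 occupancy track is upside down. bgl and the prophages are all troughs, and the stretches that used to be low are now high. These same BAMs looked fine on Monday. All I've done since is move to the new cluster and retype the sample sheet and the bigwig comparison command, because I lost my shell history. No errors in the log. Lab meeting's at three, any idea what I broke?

You've most likely swapped the sample and input, either in the comparison command or in the sample sheet. Reversing a log ratio turns every peak into a trough without producing an error.

Check the command first. In deepTools bigwigCompare or bamCompare, -b1 should be the interphase or IP sample and -b2 the input, with --operation log2. If that's right, check the sheet's labels and paths against the original sequencing names. Include the RNA polymerase ChIP rows if you subtract that signal, since swapping those with the interphase sample would also make silent regions look low.

To confirm, load Monday's track beside today's if you still have it. A simple swap gives a mirror image around zero and a correlation near -1. Otherwise, open the BAMs in IGV at bgl, where the real interphase sample should rise above its flanks while the input stays fairly flat. If the files themselves look reversed, check for a renaming or symlink mistake during the move.

Fix the order and rerun into a fresh directory so the pipeline can't reuse stale outputs. You don't need to realign, so the comparison should take minutes. If the queue threatens three o'clock, run it on your laptop, or multiply the track by -1 once you've confirmed the swap. That shortcut works for a plain log ratio, but polymerase subtraction and domain calls need recomputing.

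Once bgl and the prophages point up again, save the command in a script next to the sample sheet.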